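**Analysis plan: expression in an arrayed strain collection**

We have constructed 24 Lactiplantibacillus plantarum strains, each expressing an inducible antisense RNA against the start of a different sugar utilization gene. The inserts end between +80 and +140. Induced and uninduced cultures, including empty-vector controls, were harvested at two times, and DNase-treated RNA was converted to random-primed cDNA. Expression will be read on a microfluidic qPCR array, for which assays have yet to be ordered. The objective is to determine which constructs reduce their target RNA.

Routine design would exclude each insert and place the assay further along the gene. That risks rejecting effective constructs, since downstream RNA may remain abundant after the paired site is destroyed.

Each primary assay will therefore cross its own construct's boundary. The forward primer will lie around +10 to +30, and the reverse about 60 to 100 bases past the insert's end, preventing exponential amplification of antisense or plasmid. Secondary assays will cover downstream sequence, later operon genes and the antisense's vector-insert junction.

The endpoint will be 2^(−ΔΔCt), with ΔΔCt defined as reference-normalized Ct after induction minus that without induction. Positions and times will be reported separately, and the primary assay will determine the call.

Validation will require negligible product from chromosome-free plasmid, no inducer response with empty vector, and the expected linear mean from equal induced and uninduced RNA mixed before reverse transcription.

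Local depletion has limited, mixed support, so we will compare positions for every gene. Strains that express antisense without any decline will proceed to protein or activity testing.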